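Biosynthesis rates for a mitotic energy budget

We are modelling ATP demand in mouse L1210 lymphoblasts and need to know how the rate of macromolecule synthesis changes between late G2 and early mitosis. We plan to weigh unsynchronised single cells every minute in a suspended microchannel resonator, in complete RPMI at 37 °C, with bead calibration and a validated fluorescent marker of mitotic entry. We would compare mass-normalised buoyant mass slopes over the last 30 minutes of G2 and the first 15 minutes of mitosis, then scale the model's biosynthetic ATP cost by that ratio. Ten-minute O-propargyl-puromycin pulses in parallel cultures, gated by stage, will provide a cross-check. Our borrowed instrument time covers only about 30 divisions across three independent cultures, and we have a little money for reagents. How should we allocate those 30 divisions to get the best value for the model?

A late G2 L1210 cell has a buoyant mass of very roughly 70 pg and doubles in about 11 hours, so it gains around 0.08 pg per minute. Your mitotic window therefore contains only about 1.2 pg of growth. If each reading is good to 0.1 pg, fifteen readings give a slope to within about 10%, and a dozen or so cells should give a useful mean even with biological variation. Spending all 30 on the same measurement buys fairly little.

The bigger risk is that cells begin swelling in early mitosis, eventually by 10 to 20%, or roughly 100 to 200 fL. Buoyant mass ignores added fluid only if it matches the medium's density. For 150 fL, pure water would subtract nearly 1 pg, while the accompanying salts would add back a similar amount. They should largely cancel, but a mismatch of just 0.002 g/mL leaves 0.3 pg. Even if only half falls inside your window, that is over a tenth of the signal, in either direction. Your model would count it as a change in biosynthesis, and replication would not remove it.

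Bead calibration cannot reveal this, though it handles the instrument's scale, which mostly cancels in your ratio anyway. Your validated marker makes mistimed entry a smaller concern. The puromycin assay is useful because translation is a major ATP cost, but a ten-minute pulse is long relative to your window. Many cells scored as early mitotic will have been labelled partly in G2, blurring a modest difference.

Blocking translation would be an awkward control, since it can prevent mitotic entry. Inhibiting sodium/proton exchange with EIPA is cheap and should reduce the swelling, although it can also alter intracellular pH and growth.

I would use five vehicle divisions and five with brief EIPA exposure from each culture, comparing every cell with its own G2 slope. Confirm by sizing cells off the instrument that your dose suppresses swelling, and include EIPA in the puromycin cultures to check for effects on translation. If the ratios agree, use the vehicle value with reasonable confidence as a measure of net synthesis. If they differ, carry both into the model as a sensitivity range.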